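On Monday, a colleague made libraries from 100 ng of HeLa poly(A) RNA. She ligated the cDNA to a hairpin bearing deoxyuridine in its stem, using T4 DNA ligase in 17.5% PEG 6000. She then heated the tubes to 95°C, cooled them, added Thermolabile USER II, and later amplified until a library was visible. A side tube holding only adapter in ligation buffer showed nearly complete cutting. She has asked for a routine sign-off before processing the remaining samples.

Column-purify the remaining ligations before they see USER II. Her side tube is misleading, because actual product in a heated ligation is only about one-tenth cleaved, leaving most of it hard to amplify. Cleanup sacrifices something like a tenth, while digestion in fresh buffer opens the great majority. She should keep the stem placement, which beats the loop, and combine 16 µL of eluate, 2 µL of 10× CutSmart and 2 µL of enzyme (1 U/µL). After 15 minutes at 37°C, she should purify once more and retitrate her PCR, which will probably need fewer cycles.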